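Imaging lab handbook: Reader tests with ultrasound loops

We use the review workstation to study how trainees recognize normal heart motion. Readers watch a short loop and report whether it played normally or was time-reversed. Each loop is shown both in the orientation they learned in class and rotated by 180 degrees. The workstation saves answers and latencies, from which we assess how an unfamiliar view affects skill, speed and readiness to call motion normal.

Keep each display orientation in its own block, and balance block order across readers.

1. Rotate the display only at a break. If views are mixed, readers may let "this picture looks odd" stand in for "this motion is reversed". Repeated reorienting may also add time, especially on rotated loops.
2. Start half the readers with each view, so that practice and fatigue do not favor either.
3. Use identical loops in both blocks, half of them reversed, in random sequence. This holds content constant and keeps the answer unpredictable.
4. Accept answers only after playback, so that viewing time is equal.
5. For each reader and view, find the proportion of "normal" answers to normal loops (H) and reversed loops (F). Separate skill from preference using d′ = z(H) − z(F) and c = −[z(H) + z(F)]/2, where z is the inverse cumulative normal.
6. Compare d′, c and log latency between views, including block order to detect carryover.

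This precaution comes from face perception and is untested for ultrasound. To verify it, randomize readers to equally long mixed or blocked sessions and test whether the rotation effect changes.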